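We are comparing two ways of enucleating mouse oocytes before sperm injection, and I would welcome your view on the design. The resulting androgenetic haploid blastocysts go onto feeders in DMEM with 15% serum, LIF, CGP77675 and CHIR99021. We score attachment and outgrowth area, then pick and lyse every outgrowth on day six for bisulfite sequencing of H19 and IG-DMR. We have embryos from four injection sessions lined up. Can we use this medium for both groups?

Yes, use it for both. Serum with these inhibitors becomes a problem when lines are propagated in it over many passages, because paternal methylation at H19 and IG-DMR gradually declines. For that work, one keeps the inhibitors and LIF but moves to serum-free N2B27 after a passage or two. Your outgrowths are all lysed on day six, before any passaging, so the prolonged exposure never occurs. Serum is also what you want for establishing outgrowths, and removing it could compromise the growth you are scoring.

Run both enucleation methods in every session, using the same serum lot and feeder batch. Keep CGP77675 at 1.5 µM, CHIR99021 at 3 µM and LIF at 1,000 U/mL. Score attachment and area blind to group, and report failures as well as successes. Pick outgrowths cleanly, because feeder DNA carries both methylated and unmethylated alleles, and include a bisulfite conversion control. Then calculate methylation at each region per outgrowth and compare the groups, treating embryos as replicates and injection session as a blocking factor.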